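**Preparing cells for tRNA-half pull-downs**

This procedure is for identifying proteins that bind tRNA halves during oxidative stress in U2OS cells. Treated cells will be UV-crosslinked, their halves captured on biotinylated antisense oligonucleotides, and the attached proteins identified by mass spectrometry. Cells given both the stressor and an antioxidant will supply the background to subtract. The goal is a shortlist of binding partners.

Arsenite is customary, but in U2OS cells its halves persist with N-acetylcysteine (NAC), so subtraction could erase real partners. Peroxide supplies almost no bait.

1. Plan on 100 µM menadione for 2 hours, because 5 mM NAC abolishes its halves.
2. Blot all three agents with and without NAC and check viability, since laboratories report differing outcomes.
3. Claim oxidation only if a non-thiol antioxidant (never ascorbate) also prevents cleavage, because NAC might simply consume menadione.
4. If the pattern holds, submit menadione pull-downs, with menadione plus NAC as background.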